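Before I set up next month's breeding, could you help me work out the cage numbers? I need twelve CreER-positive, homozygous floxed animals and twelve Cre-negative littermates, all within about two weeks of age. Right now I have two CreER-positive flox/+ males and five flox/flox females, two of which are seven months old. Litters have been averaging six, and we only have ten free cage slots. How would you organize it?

You'll need two generations. Assuming CreER is hemizygous and unlinked, each desired genotype is a quarter of the pups, so five litters give only seven or eight of each.

1. Set up two trios now, using all three younger females.
2. Keep CreER-positive flox/flox males and Cre-negative flox/flox females. Expect about three of each per round, so allow a second round.
3. In about four months, set up four trios from these, retiring the original cages. Six successful litters give about 18 of each genotype.
4. Reserve six cages for weanlings, reusing breeder cages as they empty.

For tight ages, give females male bedding three days beforehand and limit pairing to ten days. If you need one sex, double the breeders with borrowed space, or run two balanced cohorts.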